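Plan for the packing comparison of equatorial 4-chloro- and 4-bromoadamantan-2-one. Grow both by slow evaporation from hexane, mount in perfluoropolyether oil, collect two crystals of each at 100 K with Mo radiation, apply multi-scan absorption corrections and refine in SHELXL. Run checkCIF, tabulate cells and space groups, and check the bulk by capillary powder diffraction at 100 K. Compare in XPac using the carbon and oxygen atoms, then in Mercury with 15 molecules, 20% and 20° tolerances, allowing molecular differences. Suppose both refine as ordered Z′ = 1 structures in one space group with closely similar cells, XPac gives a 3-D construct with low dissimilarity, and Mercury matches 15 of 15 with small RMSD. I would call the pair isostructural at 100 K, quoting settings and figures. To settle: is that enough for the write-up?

Diffraction reports electron density averaged over time and many unit cells, so I first wonder whether these structures could look alike without packing alike. Adamantane derivatives often form plastic phases, and tumbling or randomly frozen cages could give similar cells simply because they are similar in size. That would show up as high symmetry, smeared density or partial halogen occupancies. Ordered refinements with one independent molecule each make this explanation very unlikely.

Next I consider whether bromine could dominate the scattering enough to hide misplaced light atoms. It absorbs Mo radiation appreciably, but multi-scan correction is normally adequate for reasonably sized crystals, and carbon and oxygen should be well located at 100 K. Residual absorption would mainly affect displacement parameters. An axial isomer or a swapped sample would also be evident, since the geometry, electron counts and carbon–halogen distances differ plainly.

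Could the software be matching only the round cages? XPac omits the halogens here, so I can imagine similar frameworks with their substituents pointing in different directions. However, the oxygen fixes the carbonyl direction, and relocating something as large as a halogen should displace the neighboring molecules. Different packings would then probably give a lower-dimensional construct, an incomplete cluster match or a large RMSD. Mercury's tolerances are generous, but the small deviation across all fifteen molecules shows that the agreement does not depend on that generosity.

Finally, the selected crystals could be minority forms, or cooling could cause a phase transition. Two crystals of each and powder patterns at the same temperature address the first possibility. The second would not undermine a claim restricted to 100 K, and neither would an undiscovered polymorph from another solvent.

I am confident that this is enough, and the risk of a spurious match seems small. I would go ahead with the write-up as planned, calling the pair isostructural at 100 K and quoting the settings and figures.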